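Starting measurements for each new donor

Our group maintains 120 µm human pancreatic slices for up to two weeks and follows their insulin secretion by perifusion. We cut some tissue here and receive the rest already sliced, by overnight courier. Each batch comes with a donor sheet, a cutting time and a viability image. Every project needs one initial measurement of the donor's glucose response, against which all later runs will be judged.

Give the slices about 24 hours in well-oxygenated culture before taking that measurement. Cutting suppresses the glucose response for a while, and the ordinary washes do not seem to bring it back. Testing immediately makes the donor look weak and later cultures look unduly good.

1. Book the run for a day after cutting, or a day after delivery for couriered slices. Transport probably causes a similar setback, so time in transit does not count.
2. Put no more than three slices in 1 mL of medium per 35 mm perfluorocarbon-based dish, coated with collagen and fibronectin. The base admits oxygen, whereas submerged transwells can leave the core hypoxic.
3. Use BrainPhys with 5.5 mM final glucose, 2% insulin-free B27, GlutaMAX, glutamate, HEPES and antimicrobials. Include 100 µg/mL soybean trypsin inhibitor and 10 µg/mL each of aprotinin and chymostatin, because pancreatic tissue digests itself.
4. Incubate humidified at 30 °C in atmospheric oxygen. Replace the medium every 8–12 hours to replenish nutrients and remove released enzymes.
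5. After the rest, shake for 60–90 minutes at 37 °C in Krebs buffer with 3 mM glucose. Load three or four slices per chamber and flush with that buffer for 90 minutes at 100 µL/min, so that secretion settles.
6. Collect one-minute fractions through 3 mM glucose, 16.7 mM glucose, low glucose again and 30 mM KCl. The KCl tests release independently of glucose sensing.
7. Divide each fraction's insulin by the basal mean, and compare areas under these curves within a donor, since donors differ greatly.
8. Confirm a steady baseline and distinct responses to both stimuli, which need not be biphasic. Read the absolute values too, because leakage depresses the ratio.

The evidence is thin, 24 hours may not be optimal, and recovery after transport is inferred. To check locally, divide consecutive slices between immediate and rested runs.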